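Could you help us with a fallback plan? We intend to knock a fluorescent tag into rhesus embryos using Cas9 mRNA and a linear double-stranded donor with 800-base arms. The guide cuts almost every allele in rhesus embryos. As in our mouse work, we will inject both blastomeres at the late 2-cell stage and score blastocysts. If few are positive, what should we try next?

Most people would blame the guide, but yours already cuts well in these embryos. I would look instead at the injection stage, which was optimized in one animal and is being used in another.

Embryos with equal numbers of cells need not be in the same condition. Cell cycles and gene activity follow different schedules in different species, so a favourable moment in one can be a poor moment in the next. If that applies to your mouse timing, you could spend scarce rhesus oocytes redesigning a perfectly good donor.

There is a particular reason to suspect it. In cynomolgus macaques, knock-in is best in zygotes, much worse at two cells and worst at four, even though later injection is closer to genome activation. Nobody knows why. The evidence is narrow, and for rhesus it is only a lead.

So try earlier injection, preferably from your first collection. Watch from about six hours after sperm injection, and deliver 1–3 pl once two pronuclei show, with Cas9 mRNA and donor at 100 ng/µl each and sgRNA at 50 ng/µl. Inject siblings at two cells to settle the ranking in rhesus.

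For further gains, transiently suppress POLQ, which supports an end-joining pathway that competes with homology-directed repair. Add CasRx mRNA at 100 ng/µl and three or four POLQ guides at 50 ng/µl each. Compare against control guides within at least three collections, counting positive blastocysts per injected zygote.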